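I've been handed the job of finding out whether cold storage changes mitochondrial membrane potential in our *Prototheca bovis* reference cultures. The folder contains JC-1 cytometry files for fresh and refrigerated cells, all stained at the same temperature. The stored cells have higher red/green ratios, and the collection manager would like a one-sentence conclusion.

My first thought is hyperpolarization, but in the related *P. wickerhamii*, depolarizing CCCP can push this ratio upward too. That isolated observation may not carry over, so I need to check. I'll stain fresh and stored cells with CCCP or vehicle, correct for background, and divide each CCCP ratio by its vehicle ratio. Values clearly under 1 would support the normal reading, which I'd confirm with a second uncoupler-checked probe. Otherwise I can't assign either direction. For now, I'll write, "Storage raised the ratio, possibly reflecting mitochondrial perturbation, but the assay is unvalidated."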